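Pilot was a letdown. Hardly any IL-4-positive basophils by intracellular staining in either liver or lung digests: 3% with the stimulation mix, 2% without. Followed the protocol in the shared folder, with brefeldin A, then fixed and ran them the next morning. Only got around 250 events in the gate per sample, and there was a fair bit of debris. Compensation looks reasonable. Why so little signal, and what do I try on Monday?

My best bet is that the stimulation failed, through timing or digest damage, though I can't see your protocol. With 250 events, 3% versus 2% is about eight cells versus five, so there is no measurable response yet. Low counts alone wouldn't hide a strong one.

Check the timing first. Basophils make IL-4 within a few hours, so brefeldin added late misses it. On Monday, stimulate for four hours with 5 µg/mL brefeldin A from the start. Compare medium, your mix, and PMA (50 ng/mL) plus ionomycin (500 ng/mL). Run these on lung, undigested spleen, and spleen put through your digest. If your mix relies on anti-CD200R3 (Ba13), it may not induce IL-4 in mouse lung digests. That varies between labs, so check it against anti-FcεRIα (MAR-1, 1 µg/mL) in the same run.

If only PMA and ionomycin work, replace your mix. If undigested spleen responds but digested spleen doesn't, shorten the digest or reduce the enzyme. If nothing works, suspect the staining: use a PE or APC anti-IL-4, with permeabilization buffer throughout staining and washes. Overnight storage is usually fine once the fixative is washed out.

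Debris may also be filling your gate, especially if both spleen samples respond. Include Fc block and a fixable viability dye, and aim for at least 1,000 basophils. Stimulating through IgE or FcεRI can mask those same gating markers, so check whether the gate empties after stimulation. If staining stays marginal, measure IL-4 by ELISA from enriched cells without brefeldin.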